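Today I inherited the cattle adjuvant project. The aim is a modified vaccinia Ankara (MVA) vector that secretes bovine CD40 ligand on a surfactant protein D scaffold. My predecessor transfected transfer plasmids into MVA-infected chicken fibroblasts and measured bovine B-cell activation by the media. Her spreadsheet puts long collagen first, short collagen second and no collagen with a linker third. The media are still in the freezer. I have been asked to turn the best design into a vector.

My first thought is to build number one and keep number two in reserve. But both contain collagen, and all her measurements came from plasmids. Such fusions can express badly from a poxvirus genome and lose to a collagen-free version, even when nothing else changes. I only know of this in Copenhagen vaccinia with one partner, so for MVA and a bovine ligand it is a plausible, untested risk. One extra virus will let me check.

I will make numbers one and three together, first confirming that three still has its N-terminal peptide and coiled coil.

Once the stocks are sequenced and titred, I will infect fibroblasts at equal multiplicity and collect simultaneously. I need full dilution curves, including her frozen media, to compare the designs at a fixed response below the plateau. I also want a reducing blot against their common scaffold, since scarce protein and inactive protein look alike in the B-cell assay.

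Whichever recombinant repeatedly gives more activity per millilitre goes forward, provided it grows like empty MVA in these fibroblasts.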